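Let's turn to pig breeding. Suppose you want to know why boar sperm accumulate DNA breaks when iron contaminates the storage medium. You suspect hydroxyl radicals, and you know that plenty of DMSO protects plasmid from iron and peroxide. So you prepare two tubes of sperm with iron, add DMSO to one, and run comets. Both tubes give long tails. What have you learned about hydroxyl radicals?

You can't say yet, because you never asked what DMSO does to sperm without iron. Concentrated DMSO harms cells, and a plasmid has no membranes or metabolism to upset. Other scavengers set the same trap. Carboxy-PTIO shields naked DNA from plasma, but can push lymphocyte comet damage to about 60% on its own, with plasma adding nothing. Don't treat that as universal. It comes from one laboratory, and in some other cells and assays the compound seems harmless or even helpful. You have to check yours.

So set up DMSO alone, at identical concentration, time, temperature and embedding, beside buffer and a positive control. If it raises damage, cut the dose or time and retest on plasmid, or change scavenger. Then run zero and several iron exposures, with and without it, below saturation, three independent times.

Look at where the raw curves begin. Starting high and staying there means reagent damage. Starting normally and climbing more slowly means protection, which you confirm with an unrelated scavenger. Without that starting point, your question stays open.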